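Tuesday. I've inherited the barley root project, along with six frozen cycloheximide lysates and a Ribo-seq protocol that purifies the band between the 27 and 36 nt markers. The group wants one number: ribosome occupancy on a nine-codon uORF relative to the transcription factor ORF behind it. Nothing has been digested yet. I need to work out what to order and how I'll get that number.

I must widen the band to about 20–38 nt, since no analysis can recover RNA left in the gel. That means ordering new markers.

Even with cycloheximide, some ribosomes will have nothing in the A-site and protect just 21–25 nt or so. Such fragments can pile up near start codons. They may also favor stops and leaders, though that comes from only one lab. All nine of my codons sit in a leader, close to both a start and a stop, whereas the main ORF is mostly interior. The old band would probably pull my number down.

Once I have reads, I'll set the size classes from end positions at stop codons, expecting a common 5′ end and a 3′ difference of around 8–12 nt. I'll make sure the short ones keep frame, then scale each class separately to see where it is enriched.

I'll hand over the combined per-codon ratio, with short-only and long-only versions alongside. Reports from different labs conflict, and the uORF effect itself is untested, so I may find the number barely moves.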